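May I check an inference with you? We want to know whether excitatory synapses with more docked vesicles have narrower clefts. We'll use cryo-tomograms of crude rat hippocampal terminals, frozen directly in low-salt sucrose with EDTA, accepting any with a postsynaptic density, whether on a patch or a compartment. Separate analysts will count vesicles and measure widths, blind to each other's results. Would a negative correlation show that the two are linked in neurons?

Observer bias would be the standard objection, and your independent, blinded scoring answers it. However, the points on your plot will have suffered unequal damage. If damage shifts one variable and is associated with the other, it can create a correlation that never existed beforehand.

Here, should terminals with torn postsynaptic sides also happen to have fewer docked vesicles, their wider clefts would supply your slope. Open-patch synaptosomes can measure about 40 nm across the cleft, 30% beyond the intact 31 nm, with the density apparently unharmed. Sealed compartments keep roughly 32 nm. Support for these values is still slim, and the mechanism is unresolved.

Have each postsynaptic membrane traced and marked sealed, open or uncertain before scoring begins. Plot the classes separately, accounting for preparation, with sealed terminals as the internal control. Argue for a native relationship only if it persists among them and their widths match intact synapses.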